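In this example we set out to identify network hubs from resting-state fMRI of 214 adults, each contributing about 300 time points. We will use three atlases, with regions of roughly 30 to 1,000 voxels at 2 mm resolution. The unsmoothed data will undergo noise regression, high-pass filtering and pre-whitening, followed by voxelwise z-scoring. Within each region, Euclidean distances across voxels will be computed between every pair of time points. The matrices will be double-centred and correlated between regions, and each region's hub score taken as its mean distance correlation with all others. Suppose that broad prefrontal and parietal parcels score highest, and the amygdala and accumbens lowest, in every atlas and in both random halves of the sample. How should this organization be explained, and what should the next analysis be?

Your ranking follows parcel size, which matters because double-centred distance correlation has an upward bias that grows with dimensionality. With many noisy voxels, distances between different time points become nearly equal, while the diagonal stays zero. After double-centring, every large region shares that diagonal pattern, so even independent regions correlate.

The effect could be very large here. For 300 time points of independent voxel noise, I roughly estimate a matrix correlation of 0.3 between two 30-voxel regions and 0.9 between two 1,000-voxel regions. Spatial correlation will reduce these values, but the gap could still overwhelm real connectivity differences. Z-scoring and pre-whitening don't remove it, and it would recur across atlases and sample halves. Weaker signal in the amygdala and accumbens may also contribute, although the size bias needs no such help.

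I would read this organization as mainly a parcel-size artefact, which leaves the true hubs undetermined. Next, recompute with U-centring, the bias-corrected estimator. Also run the original pipeline after independently permuting each region's time points, keeping its voxels together. I expect much of the ranking to survive that shuffle, despite connectivity having been destroyed. Then plot corrected scores against voxel count and temporal signal-to-noise, and repeat with equal-sized voxel samples. Interpret only the hubs that survive.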